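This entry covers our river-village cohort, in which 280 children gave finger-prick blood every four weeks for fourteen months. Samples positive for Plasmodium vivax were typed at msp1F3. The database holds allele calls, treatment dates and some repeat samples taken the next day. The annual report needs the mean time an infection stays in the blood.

1. Fit infection histories by MCMC, including acquisition, detection, Weibull durations, relapse, liver clearance and drug cover, because a negative visit need not mean clearance. Base the detection prior, roughly 0.5, on the next-day repeats.
2. Expect the fitted duration to be too short. Relapses can carry the original allele, so the model tends to cut long infections into brief episodes joined by relapses. Narrow intervals offer no protection.
3. Simulate our schedule with varied shapes, detectabilities and relapse rates, and durations up to several times the estimate. Refit with unchanged priors. Every true duration that reproduces our estimate remains plausible.
4. Count consecutive positives and refit without relapses. Isolated positives and a similarly short estimate support brief infections, although missed detections also break runs. Drop alternate visits to check whether spacing matters.
5. Unless step 3 recovers long durations, report a probable lower bound on mean detectable duration. State that the truth may lie well above the credible interval and that time to relapse is probably understated too, so readers do not assume symmetric error.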